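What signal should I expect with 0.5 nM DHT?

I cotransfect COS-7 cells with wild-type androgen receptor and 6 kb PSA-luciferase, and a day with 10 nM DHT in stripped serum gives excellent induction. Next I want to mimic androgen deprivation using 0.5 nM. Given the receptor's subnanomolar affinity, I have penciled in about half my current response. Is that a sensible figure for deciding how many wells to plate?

Best answer: Half would probably be a large overestimate. The promoter can make the response far steeper, and demand far more hormone, than binding suggests. In COS-7, expect PSA to stay within about twice background even at 1 nM. Use a reporter with two hormone response elements and a TATA box, which responds well at 1 nM. Findings differ between labs, so first test both reporters with vehicle and 0.1, 0.5, 1, 3 and 10 nM DHT. Then plan your replicates from the response you measure at 0.5 nM.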